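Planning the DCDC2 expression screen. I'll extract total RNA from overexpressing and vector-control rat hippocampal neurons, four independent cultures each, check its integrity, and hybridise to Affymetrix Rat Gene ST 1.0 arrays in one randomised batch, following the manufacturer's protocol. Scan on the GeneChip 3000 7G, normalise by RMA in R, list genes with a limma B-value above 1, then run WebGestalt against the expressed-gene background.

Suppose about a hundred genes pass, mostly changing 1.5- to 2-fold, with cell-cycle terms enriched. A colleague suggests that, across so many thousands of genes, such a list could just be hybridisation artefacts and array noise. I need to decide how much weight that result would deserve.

The detail that matters is the B-value, which is the log odds that a gene is differentially expressed. A value of 1 corresponds to odds of about 2.7 to 1, or a probability of roughly 73%, and genes higher on the list have better odds. By default, limma assumes that only 1% of genes change, so the threshold already allows for most of the array being unaffected. It is far stricter than an unadjusted p-value of 0.05.

Could noise still produce a hundred genes? Random measurement error appears in the variation among the four cultures per group, which is what each difference is tested against. Limma also moderates the variances, so genes rarely pass just because their replicates happen to agree closely. With no real differences, I would expect roughly none to a handful to pass. Changes of 1.5- to 2-fold are well within what these arrays can measure.

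A hybridisation artefact would have to track the treatment. With RNA integrity checked and all samples randomised within one batch, there is no evident route for that. Probe affinity biases are shared by both groups, and RMA evens out array-wide intensity differences and downweights aberrant probes. Scattered errors would also be unlikely to concentrate in cell-cycle genes when tested against the expressed-gene background.

The result would deserve substantial weight, and my colleague's explanation would not account for it. I would report that DCDC2 overexpression changes the abundance of about a hundred transcripts in these cultures, mostly by 1.5- to 2-fold, with cell-cycle genes over-represented. Some genes near the cutoff will be false positives, so I'll give fold changes and adjusted p-values alongside the B-values and start follow-up with the strongest. The screen can go ahead as planned.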